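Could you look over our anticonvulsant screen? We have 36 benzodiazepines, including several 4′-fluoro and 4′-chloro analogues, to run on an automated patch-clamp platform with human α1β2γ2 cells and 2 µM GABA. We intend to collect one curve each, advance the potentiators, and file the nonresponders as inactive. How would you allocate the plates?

Your 4′-halogenated analogues stand out. Some compounds of that kind show almost nothing on this receptor until flumazenil is added, whereupon they inhibit. Your screen would misfile them.

Reserve plates to rerun every nonresponder across 0.96–3000 nM, with one arm lacking flumazenil and one containing 3000 nM, over at least four independent experiments. Compare the latter with wells receiving GABA, flumazenil and vehicle. Tag a confirmed decrease as "inhibits in the presence of flumazenil". Advance your potentiators now, and keep the nonresponders unclassified until both arms are finished.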